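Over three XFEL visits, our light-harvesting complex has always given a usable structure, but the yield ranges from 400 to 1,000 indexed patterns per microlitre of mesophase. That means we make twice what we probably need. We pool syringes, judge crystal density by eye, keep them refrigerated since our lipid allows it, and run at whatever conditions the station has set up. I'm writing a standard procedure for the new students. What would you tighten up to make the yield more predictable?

I'd tighten crystal density and the volume extruded per pulse first, since either could explain your whole range, then sample temperature. Your old logs will help show which matters most: split each visit's yield into shots per microlitre, hit fraction and indexing fraction, and see which moved.

Replace judging by eye with counting. Mix the pool gently, then count and size crystals in three aliquots between coverslips with a known spacer. Dilute with matching blank mesophase to a fixed count, calibrated to about 30 to 40% hits, and remix if aliquots differ by over 20%. Inspect each syringe before pooling so that poor ones stay out.

Send the station your own settings. A reasonable start is a 50 µm nozzle and 30 µm of travel per pulse, about 0.4 µL/min at 120 Hz or 0.1 at 30 Hz, provided extrusion stays steady. Pump-probe work needs wider spacing. Log stream width with the X-rays on, sheath gas, beam size and pulse energy.

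Specify one injector temperature. A cold cubic phase can stiffen, extrude wider and form lumps under the pulses, putting more crystals in the beam. That can roughly double hits with the same nozzle and raise indexed yield, though overlaps lower the indexing fraction. Your lipid and station may behave differently, so compare short cold and warm runs before choosing.

Standardise storage time too, and equilibrate sealed syringes at running temperature for 30 to 60 minutes in the dark. Count after that, since warming can change crystal solubility, and check the lipid between crossed polarisers.

Start each visit with a ten-minute yield test using fixed processing settings. Budget on 400 patterns per microlitre until two or three visits agree, then use their lowest yield and make 25% extra.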